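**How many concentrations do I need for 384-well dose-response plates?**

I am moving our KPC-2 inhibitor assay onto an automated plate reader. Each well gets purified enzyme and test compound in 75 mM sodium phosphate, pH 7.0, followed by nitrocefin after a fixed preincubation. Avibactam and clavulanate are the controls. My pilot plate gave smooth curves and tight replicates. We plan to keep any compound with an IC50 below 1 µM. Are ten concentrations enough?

**Best answer**

Ten is usually plenty, but your buffer could make you discard good compounds. Phosphate is itself a competitive KPC-2 inhibitor, and 75 mM is about ten times its Ki of 7 mM. Even the usual 50 mM pushes Km and IC50 up severalfold. A compound that deserves to pass could miss your cutoff with a perfectly smooth curve.

Fill the dispenser with 10 mM HEPES (pH 7.0), 150 mM NaCl and 0.1 mg/mL BSA instead. Check your stocks so that wells receive less than 0.5 mM phosphate. Don't strengthen the HEPES, as it interferes at high concentrations too.

Next, spend one plate on a buffer check. Lay out 10, 25, 50 and 100 mM of each buffer at the same pH, topped up with NaCl to identical ionic strength. Run replicate nitrocefin dilutions in each. Competition shows up as Km increasing while Vmax stays put.

Use the new Km to choose your substrate concentration, then rerun both controls. Avoid rescaling old IC50 values, because the shift also depends on substrate concentration and inhibitor mechanism.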